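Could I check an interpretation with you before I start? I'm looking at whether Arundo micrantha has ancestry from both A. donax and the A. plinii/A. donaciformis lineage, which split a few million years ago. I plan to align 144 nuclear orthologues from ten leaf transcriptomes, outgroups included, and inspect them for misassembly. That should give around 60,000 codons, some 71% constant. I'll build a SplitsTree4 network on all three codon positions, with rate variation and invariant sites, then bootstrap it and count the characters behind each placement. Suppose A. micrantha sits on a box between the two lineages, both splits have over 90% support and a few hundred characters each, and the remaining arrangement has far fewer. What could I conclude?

Let's draw four corners: A. micrantha, A. donax, the plinii lineage and the outgroups. We can pair micrantha with donax, micrantha with plinii, or donax with plinii. A box tells us that two of these pairings have support, so we need to ask what besides mixed ancestry could produce that.

Our first candidate is incomplete lineage sorting, which is plausible over a few million years. But it gives one leading arrangement and two minor ones at about equal frequency. We have two strong arrangements and a much weaker third, so whichever we call the species tree, the two alternatives are lopsided. Repeated substitutions have much the same difficulty. At this shallow depth they should be modest and spread fairly evenly, and the weak third count gives us a rough ceiling on that background.

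Next we might worry about assembly, since these are polyploids. A collapsed paralogue or chimeric contig can supply a cluster of misleading sites. To explain hundreds, though, we would need many bad genes biased the same way, or a few so divergent that inspection should expose them. Tallying the characters by gene will show whether the support is widespread. And if the assembler has blended donax-like and plinii-like homoeologues within micrantha, both ancestries had to be there already, so that would blur the individual gene histories without inventing the mixture.

So we could conclude that the data give good evidence of reticulate ancestry in A. micrantha, involving both the donax and plinii/donaciformis lineages or their close relatives. A hybrid origin is the natural reading. The network alone won't distinguish allopolyploid formation from substantial introgression, identify the maternal parent or give exact genome proportions. For those we would want phased gene copies, plastid sequences and chromosome counts.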